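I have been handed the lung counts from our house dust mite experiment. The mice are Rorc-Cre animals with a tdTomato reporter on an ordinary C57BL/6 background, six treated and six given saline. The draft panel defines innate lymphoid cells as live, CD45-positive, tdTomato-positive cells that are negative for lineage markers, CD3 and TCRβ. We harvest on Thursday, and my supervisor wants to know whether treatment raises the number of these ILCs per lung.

I need CD5 in this panel, in its own channel. αβ T cells also carry tdTomato and far outnumber ILCs, and some downregulate CD3 and TCRβ together. They could make up roughly 40–80% of my gate, so an apparent ILC increase might really be a T cell response. CD5 stays high on those cells. I will set its boundary using a fluorescence-minus-one control and each sample's T cells, count only CD5-negative events as ILCs, and show that plot. Every mouse needs its own measurement, because treatment could change the contamination.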